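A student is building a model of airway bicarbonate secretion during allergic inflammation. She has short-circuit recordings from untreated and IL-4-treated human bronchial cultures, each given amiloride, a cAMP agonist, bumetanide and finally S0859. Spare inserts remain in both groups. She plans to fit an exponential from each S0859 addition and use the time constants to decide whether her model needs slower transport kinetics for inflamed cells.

**1. Why could her plan lead to the wrong model?**

S0859 briefly raises current before lowering it. The rise persists under CFTR block and is sensitive to CaCCinh-A01, which tentatively implicates calcium-activated chloride channels. IL-4 boosts calcium-activated currents roughly tenfold, so a larger rise could masquerade as slower inhibition.

**2. What should she do with the spare inserts?**

For each condition, she should add amiloride, CFTRinh-172, agonist, bumetanide and S0859, then time the rise. She can fit her existing traces beyond that period with I(t) = I∞ + A·exp(−t/τ), where I∞ is the plateau and A the amplitude. A usable τ holds steady with later starting points, though it still includes drug access. If little decline remains, only plateau inhibition belongs in her model.

**3. Can she recover the early response?**

She can repeat the recordings with apical CaCCinh-A01, provided it abolishes the rise without reducing cAMP-stimulated current. She can also subtract the baseline-corrected control as an approximation, but only if it returns to baseline. A control that settles lower contains real inhibition.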